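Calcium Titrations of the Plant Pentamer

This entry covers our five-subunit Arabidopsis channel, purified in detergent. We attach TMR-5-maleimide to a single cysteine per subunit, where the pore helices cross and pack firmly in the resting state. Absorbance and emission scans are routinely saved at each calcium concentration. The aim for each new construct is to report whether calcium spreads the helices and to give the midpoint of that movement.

1. Label batches at 0.05 and 0.5 dye per subunit, so that labeled channels carry mostly one dye or mostly several.

2. Measure anisotropy throughout both titrations: r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. Neighboring dyes exchange energy and depolarize emission, so rising r in the heavy batch is our evidence of spreading.

3. Require nearly constant r in the light batch, because calcium might affect individual dyes.

4. Require matching mean lifetimes across batches and conditions, because quenching also raises r.

5. Fit anisotropy decays with two exponentials, sharing the slow time between batches at each condition. Missing initial anisotropy reveals unresolved, fast transfer.

6. Log A520/A554 only as a state marker. Firm packing can prevent short-tethered dyes from stacking, so their 520 nm dimer band may grow as the helices spread and loosen. Support for this reversal is limited, so check its direction in known open and shut samples.

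7. Fit each readout with its own sigmoid, since midpoints can differ. Report the anisotropy midpoint alongside channel activity, without converting r to distance.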